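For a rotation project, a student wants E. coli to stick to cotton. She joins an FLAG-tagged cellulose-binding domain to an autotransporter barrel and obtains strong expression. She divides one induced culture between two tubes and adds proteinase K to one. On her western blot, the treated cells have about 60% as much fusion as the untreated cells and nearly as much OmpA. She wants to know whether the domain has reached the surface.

**1. What can she conclude so far?**

Exposure is undetermined. Cargo that is hard to export can disturb the envelope and admit protease. OmpA, perhaps because it is anchored, can stay around nine-tenths intact while nearly half of a soluble periplasmic protein disappears. Her entire 40% loss could have happened inside the cells.

**2. Which measurement would help most, and how should she read it?**

She should probe both tubes for a soluble periplasmic protein such as SurA, then repeat with independent cultures. An empty-vector strain cannot substitute, since it lacks the fusion that causes the stress. For each protein, she divides treated signal by untreated signal. Should SurA also come out near 0.6, she has not demonstrated display. Should it stay near 1 despite being protease-sensitive, the fusion's extra loss supports exposure.

**3. How should she confirm the answer?**

She should perform anti-FLAG immunofluorescence without permeabilization, beside known displayed and periplasmic controls. Surface staining together with loss beyond SurA's makes a good case. Absent staining alone is inconclusive, because the tag might be masked.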